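Expressing too much of a protein can erase the response you came to measure. Users of our plate readers risk this with the receptor P2Y1. Some copies are active spontaneously, so at high expression they recruit the partner protein arrestin before any drug is added, leaving little room for a further rise.

Bacterial biosensors have a similar weakness. The activator BjaR should switch on a reporter only when its inducer is present, but in large amounts it does so regardless. In either assay, a strong signal comes with a poor distinction between treated and untreated samples.

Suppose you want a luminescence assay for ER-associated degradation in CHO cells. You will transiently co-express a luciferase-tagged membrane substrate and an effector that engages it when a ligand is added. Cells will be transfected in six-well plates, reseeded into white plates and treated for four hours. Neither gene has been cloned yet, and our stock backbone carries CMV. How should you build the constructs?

Transfection lets you exceed natural abundance many times over, while the cell's supporting machinery stays as it was. Copies that it cannot handle add signal without responding. Substrate is the component to watch here, as receptor and activator were above, although its excess would show as light that refuses to fade. An effective ligand could be scored as inactive.

In HeLa, a CMV-driven substrate can remain mostly intact even when abundant effector binds it, probably through saturation of the endogenous degradation pathway. We suspect, but cannot promise, that CHO cells behave similarly. Give the substrate a weaker promoter, trying SFFV U3 and checking its strength in your line. The effector can go into the CMV backbone.

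Titrate substrate first, from 50 to 500 ng per well at constant total DNA. If the treated-to-untreated ratio drops as expression drops, work where it flattens. Then choose an effector dose that preserves the untreated signal.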